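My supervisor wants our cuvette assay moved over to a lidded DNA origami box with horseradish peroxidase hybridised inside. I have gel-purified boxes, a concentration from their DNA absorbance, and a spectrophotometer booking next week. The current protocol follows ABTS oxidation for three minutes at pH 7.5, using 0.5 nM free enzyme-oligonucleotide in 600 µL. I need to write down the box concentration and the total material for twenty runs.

Copying 0.5 nM into the new protocol could miss in either direction. A closed, highly loaded cage can give nearly ten times the free enzyme's turnover with ABTS at this pH, which might send my trace off scale. Yet open tubes at pH 5 can give only about a fifth of the free activity per origami with o-phenylenediamine, and less with tetramethylbenzidine.

My setup resembles the favourable case, but the evidence is inconsistent, and whether closure, loading, pH or something else explains it is untested. My DNA reading also counts boxes with nothing inside. The first session must therefore measure activity per box.

I will start by confirming that the design offers several capture strands. Then I will prepare independent loadings and record traces at 0.05, 0.15, 0.5, 2.5, 5, 10 and 20 nM. Working upwards will save material if the boxes prove fast.

For comparison, I will record 0.5 nM free conjugate with empty, noncapturing boxes added. The cuvette path, ABTS, peroxide, pH, salts and solvent will all match. Another portion of noncapturing boxes will go through enzyme loading and the gel, because stray enzyme surviving purification could pass for an active construct.

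From the early linear part of each trace, less the blank, I will calculate:

r = (box slope / box concentration) / (reference slope / 0.5 nM).

The protocol concentration is then 0.5 nM / r. I must not correct again for occupancy, since r contains it. I will run that concentration for the full three minutes to see that the absorbance stays readable.

Twenty cuvettes require (0.5 / r) × 600 × 20 / 1000 = 6/r pmol. A hypothetical r of 10 needs just 0.6 pmol, whereas 0.2 needs 30 pmol. Once I know where I stand, I will add pilot and repeat material and divide by my gel recovery to decide how much scaffold to fold.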